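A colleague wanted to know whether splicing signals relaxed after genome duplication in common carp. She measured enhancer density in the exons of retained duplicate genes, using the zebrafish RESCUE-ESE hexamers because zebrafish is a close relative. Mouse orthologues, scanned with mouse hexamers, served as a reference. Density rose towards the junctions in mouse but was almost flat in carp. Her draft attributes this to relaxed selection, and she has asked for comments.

The flat profile could come from the hexamers alone. Close kinship does not validate this list, because it disagrees with boundary trends even in zebrafish. Its motifs are mostly high in C and low in A, and tend to encode amino acids that thin out towards junctions.

Before invoking selection, she should tabulate base composition for the fish-specific and shared motifs, alongside coding sequence and verified enhancers. She should then ask what carp exons themselves prefer. Using internal exons trimmed to codons and cut in half, she can calculate each amino acid's frequency slope across codons 2 to 34 from either junction, treating sixfold amino acids as two blocks. Each group also needs a list score, which is its codon count across hexamer frames, standardised against random sets drawn at genomic codon frequencies. A positive rank correlation between score and slope means the list runs against the boundary trends.

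If so, and carp and mouse slopes agree, she should rescan both with human and with shared hexamers, checking each the same way because their suitability for carp is uncertain. A flattening that disappears with the list cannot support relaxed selection.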